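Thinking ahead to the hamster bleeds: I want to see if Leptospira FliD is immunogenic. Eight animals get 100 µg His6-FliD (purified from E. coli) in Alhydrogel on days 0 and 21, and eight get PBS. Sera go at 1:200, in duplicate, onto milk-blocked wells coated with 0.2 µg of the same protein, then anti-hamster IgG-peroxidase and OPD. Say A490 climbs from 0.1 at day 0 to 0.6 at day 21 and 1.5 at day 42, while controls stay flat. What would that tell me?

It would tell you that recombinant FliD in Alhydrogel is immunogenic in hamsters, with an IgG response after one dose and a further rise after the boost. The low prebleeds and flat PBS group show that the rise follows immunization and isn't background binding or drift as the animals age.

The His tag is on both the immunogen and the coating antigen, so anti-tag antibodies could contribute. But it is only six residues and is usually weakly immunogenic, whereas FliD offers hundreds of residues of foreign protein. For the tag to change your conclusion, the hamsters would have to respond strongly to that short stretch while largely ignoring everything else. That is very unlikely to explain a rise from 0.1 to 1.5 across a group of eight.

I'd average the duplicates, plot each animal across the three bleeds, and compare the groups with eight animals in each. Report the values as absorbance at 1:200, since a fifteenfold rise in absorbance needn't mean a fifteenfold rise in titre.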